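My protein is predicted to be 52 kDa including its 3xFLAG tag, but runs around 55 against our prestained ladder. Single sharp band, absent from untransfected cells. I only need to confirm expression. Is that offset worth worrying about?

No, that offset is normal. A single sharp band near the predicted size, absent from untransfected cells, confirms expression.

Prestained ladders are only approximate, and their apparent sizes shift with the gel and buffer system. The acidic 3xFLAG tag also tends to make proteins run slightly high, so 55 for a predicted 52 kDa is a good match.

Report it as migrating at approximately 55 kDa, keep the untransfected lane in the figure, and carry on with your experiments.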